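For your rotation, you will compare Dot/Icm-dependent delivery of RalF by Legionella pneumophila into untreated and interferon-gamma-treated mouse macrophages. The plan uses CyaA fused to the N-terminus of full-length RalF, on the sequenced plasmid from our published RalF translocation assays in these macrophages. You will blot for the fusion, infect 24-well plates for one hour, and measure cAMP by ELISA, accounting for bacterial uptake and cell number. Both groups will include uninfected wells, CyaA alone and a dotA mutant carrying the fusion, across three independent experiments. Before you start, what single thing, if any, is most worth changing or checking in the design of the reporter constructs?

We start with the position of the tag, since a misplaced fusion could block delivery. Dot/Icm recognises a signal at the C-terminus of RalF, and putting CyaA at the N-terminus leaves that signal free. We also have a sequenced plasmid that has already reported translocation in these macrophages, so neither folding nor an unnoticed cloning error is a serious concern. The blot will confirm expression in our wild-type and dotA strains.

Next we consider what the two halves do once they arrive. Full-length RalF is an active exchange factor for Arf1, so extra copies could affect trafficking at the vacuole. However, we use the same protein in both groups and measure its delivery at one hour, well before replication. A catalytically dead version would exchange a validated reporter for an untested one with little gain. CyaA makes cAMP, which can itself dampen macrophage activation, but the interferon-induced state is established before infection, and cAMP rises only after delivery has begun. That leaves limited scope for the reporter to undo the treatment within the assay.

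Could we get cAMP without translocation? CyaA needs host calmodulin, so it is essentially inactive inside bacteria, but activated macrophages might damage bacteria and release the enzyme. CyaA alone and the dotA strain carrying the fusion test for such leakage, and we have both in each treatment group. Uninfected wells cover any change in basal cAMP, while accounting for uptake and cell number handles the obvious differences in dose. Calmodulin is abundant relative to the small amount of enzyme delivered, so it is unlikely to become limiting after interferon treatment.

We are left with no construct-related risk large enough to justify a redesign or an extra check, and we can start the three experiments with the reporters as they are.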